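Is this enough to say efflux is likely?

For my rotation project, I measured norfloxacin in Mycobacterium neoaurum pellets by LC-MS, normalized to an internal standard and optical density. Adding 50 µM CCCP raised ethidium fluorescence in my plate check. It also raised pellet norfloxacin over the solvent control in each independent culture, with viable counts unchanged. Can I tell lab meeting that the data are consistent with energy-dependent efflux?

Yes, that wording fits. The time to worry is when CCCP raises ethidium but leaves your drug flat, since that can happen even with a proton-driven pump and gives no reason to favor ATP-driven ones. Your norfloxacin itself went up, so you have no negative result to explain. Go ahead with the usual calculation: divide normalized accumulation with CCCP by the solvent value for each culture, and show those ratios with their spread. They support your statement, although they do not tell you which transporter is responsible.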